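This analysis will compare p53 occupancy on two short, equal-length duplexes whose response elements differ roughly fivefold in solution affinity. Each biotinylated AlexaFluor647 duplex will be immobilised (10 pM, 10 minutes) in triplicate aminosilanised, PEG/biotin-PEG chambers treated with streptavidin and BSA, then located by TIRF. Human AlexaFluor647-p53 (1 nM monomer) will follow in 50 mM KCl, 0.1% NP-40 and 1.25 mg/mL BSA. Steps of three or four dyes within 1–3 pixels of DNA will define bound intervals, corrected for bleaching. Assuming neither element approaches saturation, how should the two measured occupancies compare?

Below saturation, occupancy scales with free p53 divided by the dissociation constant, provided protein does not run out. Here 1 nM monomer supplies at most 250 pM tetramer against at most 10 pM DNA from one chamber filling. With only a minority of duplexes occupied, depletion is small, and incomplete tetramer assembly affects both elements alike.

Sticking to the slide could mimic binding. Assuming roughly 100 nm pixels, each search area covers 0.03–0.3 µm², so an illustrative background of one bright particle per 100 µm² adds only 0.03–0.3% occupancy. PEG, BSA and detergent suppress adsorption, while the three-or-four-dye criterion rejects monomers, dimers and blinking of the DNA label.

Sequence-independent DNA binding would pass those filters and is favoured by low salt. However, short duplexes offer little flanking DNA, and such contacts should be much briefer than specific ones. Background at 20% of the weaker element's specific signal would reduce fivefold only to about 4.3-fold. It would have to equal that signal to give threefold. A scrambled duplex would measure this contribution.

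The higher-affinity element should therefore show roughly five times the occupancy of the weaker one, perhaps slightly less because of shared background.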